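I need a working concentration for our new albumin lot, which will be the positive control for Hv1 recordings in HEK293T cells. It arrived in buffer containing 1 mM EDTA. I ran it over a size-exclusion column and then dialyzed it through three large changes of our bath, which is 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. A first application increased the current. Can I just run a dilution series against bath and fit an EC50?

Yes, a standard concentration-response experiment will do. EDTA spoils such a measurement when it reaches the outside of the cells, where it shifts Hv1 activation on its own and can leave no room for albumin to act. Your column and dialysis removed the shipping buffer, and your bath has no chelator, so plain bath is a sound baseline.

1. Measure the protein concentration again, since buffer exchange changes the volume. Prepare dilutions in bath at, for example, 5, 15, 50, 150, 500 and 800 µM. Check that each is at pH 7.5.
2. Fill pipettes with 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5. After breaking in, hold at −60 mV and pulse to 0 mV for 1.5 s every 10 s until the current settles.
3. Apply the final dialysis buffer as your vehicle control. This checks that switching solutions does not itself change the current.
4. Perfuse each concentration until the response levels off. Finish with a washout, and exclude cells whose seal or access deteriorated.
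5. Divide each end-of-pulse current by the same cell's baseline. Fit the ratios to R = 1 + (Rmax − 1)/[1 + (EC50/c)^n], where c is concentration, Rmax is the maximal ratio and n is the Hill coefficient.
6. Repeat with cells from several transfections and report the EC50 with its confidence interval. Expect something in the high tens of micromolar. If the curve has no plateau, extend the range before trusting the fit.
7. Choose a concentration near the plateau for routine use. At that dose, record a full voltage family up to +60 mV to confirm that activation moves to more negative voltages.

Label the value as this lot's functional potency under your recording conditions. That is all you need to set the dose of a positive control.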